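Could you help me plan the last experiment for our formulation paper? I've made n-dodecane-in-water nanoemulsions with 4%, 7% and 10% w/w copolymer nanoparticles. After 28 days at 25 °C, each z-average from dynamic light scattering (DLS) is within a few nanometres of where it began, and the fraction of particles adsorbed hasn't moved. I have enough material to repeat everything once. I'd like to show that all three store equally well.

Spend that material on measuring full distributions. Dodecane undergoes Ostwald ripening, and both the z-average and the adsorbed fraction can hold steady while droplets grow.

1. Export your existing polydispersities now. A clear increase by day 28 already indicates broadening.

2. Prepare replicates at each loading, plus a squalane control, which should barely ripen.

3. Book an analytical centrifuge for day zero and weekly afterwards, since it separates the sizes that DLS measures together. Start at 1% v/v, with 2 mm cells and steps from 500 to 4000 rpm.

4. Obtain diameters from d = √[18ηv/(Δρa)], using aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. The oil's density, 0.75 g/cm³, is adequate for tracking change.

5. Overlay the volume-weighted cumulative curves. Concentrate on their standard deviations, and also report means, tails and second populations. Check for large droplets microscopically.

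Claim comparable stability only if the changes agree within replicate scatter. Watch the 10% formulation most closely, as higher loadings tend to coarsen faster.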